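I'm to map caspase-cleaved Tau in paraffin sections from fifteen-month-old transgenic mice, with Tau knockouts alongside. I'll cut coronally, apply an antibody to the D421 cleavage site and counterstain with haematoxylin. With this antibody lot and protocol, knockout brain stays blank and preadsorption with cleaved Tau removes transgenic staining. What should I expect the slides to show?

I'll be inferring a particular cut from colour in tissue, which goes wrong if the antibody binds something else there. The D13 antibody Tau-C6g does just that in paraffin sections, staining an unknown target in mouse brain that lacks its epitope.

Such binding shows itself as signal without the epitope. Under my conditions, though, epitope-free brain is blank, and cleaved Tau competes the signal away. Those are the tests that a cleavage-site stain has to pass.

I expect unlabelled knockouts, and labelling in the transgenics wherever enough D421-cleaved Tau has accumulated. I'll run the protocol as written, count labelled cells by region, and report the result as a map of Tau cleaved at D421.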